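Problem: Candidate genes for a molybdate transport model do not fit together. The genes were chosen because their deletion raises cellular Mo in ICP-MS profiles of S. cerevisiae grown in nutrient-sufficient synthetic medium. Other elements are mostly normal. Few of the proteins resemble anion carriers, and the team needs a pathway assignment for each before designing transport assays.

Remedy: Suspect iron deficiency first, including inadequate copper supply. Impaired high-affinity iron uptake can elevate Mo without significantly altering Fe, Cu, Co, Mn or Zn, so normal iron excludes nothing. Test chelator sensitivity, iron-regulon induction and reversal by added iron or copper before assigning pathways. Check glycerol growth for mitochondrial dysfunction, the main alternative, especially where K and Mn are low. The Mo-only profile is not widely replicated, so verify it with fet3 and ctr1 controls. Also examine strains with low Fe or Cu, which is how uptake defects appear in some laboratories.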